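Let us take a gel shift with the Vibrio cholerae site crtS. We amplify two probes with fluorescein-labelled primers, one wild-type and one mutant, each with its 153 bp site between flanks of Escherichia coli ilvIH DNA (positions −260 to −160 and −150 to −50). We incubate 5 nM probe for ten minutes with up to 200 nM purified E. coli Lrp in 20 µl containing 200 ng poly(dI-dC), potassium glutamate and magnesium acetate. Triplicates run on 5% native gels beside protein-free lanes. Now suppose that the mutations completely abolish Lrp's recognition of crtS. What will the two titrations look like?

A gel shift reports binding anywhere on the labelled fragment, so we must ask whether Lrp could bind our flanks. It will, because the ilvIH upstream region is a classic Lrp target, and these two segments carry its cooperative, high-affinity sites. Poly(dI-dC) suppresses nonspecific sticking but will not prevent this specific binding.

We should therefore see both probes shift as Lrp rises, probably over similar concentrations, with little free probe left at 200 nM. The wild type may shift somewhat earlier or form an extra, slower complex, but the mutant will still appear to bind well. To reveal its defect, we need to rebuild both probes with neutral flanks and check that those flanks alone stay unshifted.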